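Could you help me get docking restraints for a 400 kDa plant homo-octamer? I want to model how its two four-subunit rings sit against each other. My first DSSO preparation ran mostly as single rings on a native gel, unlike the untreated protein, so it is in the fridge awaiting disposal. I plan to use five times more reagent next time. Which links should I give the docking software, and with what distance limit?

Keep that preparation, because it may supply your restraints. They must come from assembled octamers, and your gel cannot establish that those are gone. Modified rings can part during electrophoresis while remaining paired in buffer.

1. Inject treated and untreated protein, similarly concentrated, onto the same size-exclusion column in physiological buffer. It must resolve 200, 400 and 800 kDa.
2. Pool well-separated fractions matching the untreated octamer, whatever the native gel shows. Remake the sample only if recovery is inadequate.
3. Run reducing and nonreducing SDS gels with controls to account for disulfides, then digest monomer and oligomer bands separately.
4. Accept links as intersubunit only when extracted ion intensities confirm their absence from the reduced monomer. They may still join neighbors within one ring, so allow either assignment.
5. Dock with an alpha-carbon limit of about 26 Å, tolerating occasional violations.

You may find few links between rings if their contact is small or lacks lysines. Fivefold more DSSO cannot fix that, so do not penalize models for contacts without links.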